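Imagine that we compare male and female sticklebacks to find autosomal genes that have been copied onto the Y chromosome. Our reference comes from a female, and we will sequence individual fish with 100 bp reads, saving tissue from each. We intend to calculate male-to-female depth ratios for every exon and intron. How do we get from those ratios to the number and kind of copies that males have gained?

Depth data arise in two stages: DNA is sampled as reads, and an aligner places those reads on a reference. With no Y in the reference, reads from its extra copies can pile up on the parent gene. Reads that go unplaced add nothing.

**From depth to number.** Divide each fish's depth by its genome-wide mean. At a single-copy autosomal locus, females contribute two copies and males contribute 2 + k, where k counts extra copies whose reads align. The male-to-female ratio is R = (2 + k)/2, giving k = 2R − 2. Where female scaled coverage falls below 1, use twice the male scaled coverage instead. A cutoff of R ≥ 3 corresponds to k ≥ 4, so it excludes simple duplications along with any gain of fewer than four copies.

**From number to structure.** A retrocopy supplies exons alone, so it predicts raised exon ratios and intron ratios near 1. The inference cannot be reversed, because copies with introns can yield those ratios too. One untested explanation is that their introns differ too much for short reads to align. Since this can happen with copies missing from a reference, check the stickleback candidates before classifying them.

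**The missing measurement.** A long read can show what lies between neighboring exons. Obtain long reads from the same males, whose copy mixtures might differ from those of other males, and from the females, which reveal duplicates on shared chromosomes.

**The two alignments.** Map with BLASR or NGM-LR to measure intron depth. At standard settings these can miss a retrocopy, so map again with GMAP, which allows a read to jump across reference introns. It leaves most ordinary genomic reads unmapped, so both alignments are needed.

**The conclusion.** Male excess across exons and introns supports intron-containing copies. Excess only in exons that join directly supports retrocopies. Intron excess accompanied by joins supports a mixture. Where none of these is demonstrated, report that the exons are amplified in males.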